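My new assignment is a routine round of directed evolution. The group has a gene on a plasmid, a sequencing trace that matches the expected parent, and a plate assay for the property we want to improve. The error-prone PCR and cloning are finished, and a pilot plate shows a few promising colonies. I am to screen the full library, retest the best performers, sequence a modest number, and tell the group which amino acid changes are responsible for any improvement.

Before I screen anything else, I need to put some library aside. I will eventually want to say that a mutation is common among winners because it helps, and that requires knowing how common it was to begin with.

The parent trace cannot answer that. Variants under roughly 15–20% may not register, and a narrow passage through PCR or cloning can turn one into most of the library. An early polymerase error can spread too. Winners could then share a useless change while differing everywhere else. There is little to tell me how likely this is, but looking is cheap.

Here is my order of work.

1. I will grow some of the saved library with selection for the plasmid only, and choose about four colonies at random to sequence with my retested winners. They keep their places even if the budget shrinks.

2. I will write down every mutation and treat identical winners as one. Synonymous changes count, since they can betray a shared ancestor.

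3. Whatever appears on both sides gets labeled probable background. The random colonies give me a rough starting frequency f, and f^k tells me how easily all k winners could share it without benefit. With five winners and f of 0.9, that is more likely than not.

4. I will use 1 − (1 − f)^n to judge what n controls could detect. Four will rarely miss something in half the library, but will often miss something in a fifth, so I need more before calling a change enriched.

5. From what remains, I will favor different replacements in one region or with similar chemistry.

6. I will construct single mutants of those candidates and of any shared substitution, starting from a verified pure clone, and assay them against it in fresh cells. If a candidate does nothing, I will try it with the shared change before discarding it.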